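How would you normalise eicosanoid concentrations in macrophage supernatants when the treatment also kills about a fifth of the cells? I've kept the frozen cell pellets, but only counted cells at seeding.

I'd report the amount released per million cells seeded as the main result, with cell death shown alongside, and use the pellets for a sensitivity check. Subtract the cell-free medium blank, multiply by the supernatant volume and divide by the seeding count. Eicosanoid release is often rapid and dying cells contribute too, so dividing by survivors can create an apparent increase.

Losing a fifth of the cells changes a per-cell result by only 1.25-fold. A twofold effect will survive either approach, whereas a 20 to 30% change could reflect cell number alone.

For the pellets, I'd measure DNA with PicoGreen or CyQUANT, since macrophage activation can change protein content per cell. Lyse them all in the same volume, around 200 µL per million cells, and assay dilutions in duplicate with standards in matching buffer. Freezing a few counted pellets of the same cells lets you convert DNA to cell number. BCA protein is a reasonable alternative if the pellets were washed free of serum and cell size is unchanged. Neither measures viability, because any dead cells collected will contribute. If the cells died and were washed away before the collection period began, make pellet DNA your main denominator.

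Normalisation can't tell you whether death itself triggered the release. Next time, measure LDH in a fresh aliquot of each supernatant, count live cells in parallel wells at harvest, and include an earlier time point or sublethal dose. An effect that appears without death is much easier to attribute to the treatment.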